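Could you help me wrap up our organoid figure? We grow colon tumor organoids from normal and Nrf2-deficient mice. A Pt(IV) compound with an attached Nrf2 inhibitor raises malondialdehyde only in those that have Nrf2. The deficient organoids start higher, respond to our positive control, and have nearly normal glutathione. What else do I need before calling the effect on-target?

First show that the deficient organoids activate your compound, since Nrf2 loss can slow the reduction it requires. Your controls leave that open, including glutathione, because protein cysteines may do the reducing.

Run dose-matched cisplatin, which bypasses that step. Most importantly, harvest both genotypes free of matrix at several times, then measure total platinum and, by LC-MS, intact compound and released inhibitor. Comparable uptake and release support your claim. Poorer release despite equal uptake signals defective activation.

Evidence on glutathione dependence is mixed, so also measure both in wild-type organoids given buthionine sulfoximine.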